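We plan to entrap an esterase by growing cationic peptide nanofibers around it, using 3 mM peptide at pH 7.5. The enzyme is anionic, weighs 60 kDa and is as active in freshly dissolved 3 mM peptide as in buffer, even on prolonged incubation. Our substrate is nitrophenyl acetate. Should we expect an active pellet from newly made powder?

Growing a scaffold around an enzyme exposes it to unassembled subunits, which can be less benign than the final structure. Some cationic peptides inhibit RubisCO in just that way, so fresh powder can do worse than aged, partly assembled powder, and the scaffold has to be built and cleared of monomer before loading.

That problem requires an enzyme sensitive to the free peptide. Yours is fully active in it at the working concentration, so there is nothing to gain by separating the steps. Expect an active pellet, with the yield depending on capture and substrate access. Dissolve the new powder with the esterase, let the fibers form, then pellet, resuspend and assay as planned.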